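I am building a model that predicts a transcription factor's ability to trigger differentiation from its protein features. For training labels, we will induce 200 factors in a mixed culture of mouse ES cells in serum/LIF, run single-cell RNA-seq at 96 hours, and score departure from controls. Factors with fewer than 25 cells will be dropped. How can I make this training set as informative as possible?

Generate your labels from a harvest at roughly 24 hours. The most effective factors have changed the transcriptome by then, and their cells subsequently cycle slowly and die more often as the rest of the culture expands. At 96 hours, your 25-cell filter would preferentially discard true positives, leaving the model to learn mainly from weak and inactive factors. Reweighting cannot recover profiles that you never captured. Store cell counts alongside every label, treat sparse factors as unresolved, and use an optional 72-hour sample to add slower responders without overwriting early positives.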